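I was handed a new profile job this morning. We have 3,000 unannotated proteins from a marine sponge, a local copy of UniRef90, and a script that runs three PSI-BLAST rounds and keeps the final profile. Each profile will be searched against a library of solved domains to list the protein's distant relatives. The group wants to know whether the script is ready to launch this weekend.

The default move is to iterate three times and take the last profile. Do I have any reason to depart from it?

I would if these profiles were feeding a network that labels each residue's secondary structure. Later rounds pull in distant family members whose helices and strands can differ from the query's, which probably blurs the local signal. For that task I would stack the raw log-odds from rounds 1 and 2, then check the choice on validation chains, since reports of its benefit are inconsistent.

But our output is a list of distant relatives. Nothing here predicts the state of an individual residue, and the divergent sequences gathered in later rounds are what make a profile sensitive enough to find remote matches. Stopping early could lose the very domains we are after.

So I will keep three rounds and the final profile. I will use the conventional inclusion E-value of 0.001, confirm that `-save_pssm_after_last_round` is set, and inspect a few hit lists for drift into unrelated families, as I would for any iterative search. Then the script can launch.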